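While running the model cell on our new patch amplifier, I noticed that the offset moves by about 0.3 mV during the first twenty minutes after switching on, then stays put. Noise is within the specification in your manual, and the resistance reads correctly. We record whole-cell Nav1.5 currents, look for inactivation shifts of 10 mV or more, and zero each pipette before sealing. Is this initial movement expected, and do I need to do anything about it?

Yes, that is normal warm-up drift, and nothing needs fixing. The electronics shift slightly as they reach operating temperature, and 0.3 mV is negligible beside a 10 mV effect, especially as you zero each pipette.

Switch the amplifier on twenty to thirty minutes before recording, while you prepare solutions and pull pipettes, and carry on as usual.

The drift worth controlling is in Nav1.5 itself, whose inactivation often moves several millivolts negative after break-in. Run your protocol at the same time after break-in in every cell, so that this doesn't look like a real difference between groups.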